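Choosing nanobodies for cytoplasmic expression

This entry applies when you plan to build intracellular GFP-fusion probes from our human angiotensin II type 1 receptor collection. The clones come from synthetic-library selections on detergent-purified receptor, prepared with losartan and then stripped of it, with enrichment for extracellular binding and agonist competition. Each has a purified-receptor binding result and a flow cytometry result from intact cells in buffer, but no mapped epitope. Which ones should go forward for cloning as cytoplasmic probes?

The usual shortcut is to pick clones that bind purified receptor but fail to stain intact cells, assuming that they recognize the cytoplasmic face. In this system, however, some extracellular binders stain only when a particular antagonist is present. The shortcut could have you building probes whose epitope lies across the membrane.

1. Remove clones that already stain intact cells specifically from the candidate list. They are extracellular binders.

2. Give each remaining clone five conditions: no ligand, losartan, two other antagonists and angiotensin II. Use actual losartan, since changing one functional group can abolish binding. Do not drop the other antagonists, since a clone can require a drug never used in purification or selection. This step matters most, as the antagonists can roughly triple the number of binders detected.

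3. Prepare receptor-negative cells with the same ligands, so that drug-induced background is not mistaken for binding. Include a known binder to show that the stain works.

4. Preincubate cells with 10 µM ligand in 50 µL for 30 minutes at 4 °C to load the receptor. Add nanobody to 250 nM in a final 100 µL and incubate for one hour.

5. Keep 5 µM ligand in the washes and resuspension buffer. In structurally characterized cases the nanobody touches both drug and receptor, and its receptor contacts alone are too weak to give a stain.

6. Gate on receptor expression so that nonexpressing cells do not dilute the signal. Keep clones that are specific in any condition as extracellular reagents, and titrate them with and without ligand.

7. For persistent negatives, confirm that the ligands were saturating and the known binder stained. More nanobody, a bivalent format or permeabilized cells are then the first things to try, though none is sure to work.

8. Record unresolved clones as unassigned, because silence does not locate an epitope. Commit a clone to probe construction only when you have positive evidence that it binds the cytoplasmic face.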